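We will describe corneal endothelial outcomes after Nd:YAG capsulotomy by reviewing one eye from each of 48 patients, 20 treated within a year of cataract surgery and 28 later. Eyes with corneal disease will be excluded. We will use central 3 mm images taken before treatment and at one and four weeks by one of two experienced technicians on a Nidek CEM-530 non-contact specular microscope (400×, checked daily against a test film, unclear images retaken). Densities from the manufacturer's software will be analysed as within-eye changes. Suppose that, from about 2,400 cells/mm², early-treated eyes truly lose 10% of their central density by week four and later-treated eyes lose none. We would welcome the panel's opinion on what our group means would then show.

I picture an endothelial cell whose neighbour dies after the laser. It scarcely divides, so it spreads into the gap over days. By week four it should sit in a settled, slightly coarser mosaic, and a brief non-contact photograph does nothing to disturb it. Swelling might blur its borders early on, but about 2,160 cells/mm² is ample to keep the cornea clear, so I expect the software to recognise the enlarged cells.

Could repeat variability hide that change? Each image samples a slightly different patch. If I allow roughly 4% error per reading, a within-eye change carries about 140 cells/mm² of noise, which falls to about 30 for the early group's mean and 40 for the difference between groups. The true loss is 240, around six times that. Extra scatter in one group would widen its interval without shifting its mean, and masking the loss would require a systematic bias of about 10%, which is implausible with this shared instrument and procedure.

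I expect the early group's mean to fall to about 2,160 cells/mm² at week four, while the later group stays near 2,400, each within a few tens of cells. The difference should be clearly detectable.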